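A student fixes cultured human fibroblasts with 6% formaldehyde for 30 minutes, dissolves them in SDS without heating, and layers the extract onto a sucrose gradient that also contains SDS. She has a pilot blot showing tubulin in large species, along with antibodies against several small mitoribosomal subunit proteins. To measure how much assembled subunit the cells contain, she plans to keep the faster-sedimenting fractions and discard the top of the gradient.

Question 1. Where are her target proteins likely to be?

They will probably be near the top, as monomers. In a gradient, as on a column, SDS separates subunits unless covalent links join them. Mitochondrial matrix complexes can remain insufficiently linked even after this much formaldehyde, so she risks discarding most of her signal.

Question 2. What does the tubulin blot establish, and what else does she need?

It establishes crosslinking in the cytosol alone. Before choosing fractions by assembled size, she needs a matrix control. She should blot the whole gradient for several mitoribosomal proteins and compare their positions with those from an unfixed SDS extract, which marks where the monomers sediment.

Question 3. Would signal confined to the top prove an assembly defect?

It would not. She should run an unfixed sample on a native gradient. An intact particle there would point to inadequate crosslinking, and she should then measure assembly natively. This check also matters because the matrix pattern has limited support and may vary between cell types.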